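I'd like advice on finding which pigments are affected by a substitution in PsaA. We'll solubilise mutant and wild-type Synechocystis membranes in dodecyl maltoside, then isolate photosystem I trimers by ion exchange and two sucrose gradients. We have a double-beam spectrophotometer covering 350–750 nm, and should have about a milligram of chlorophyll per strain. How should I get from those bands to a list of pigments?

Your evidence that a pigment belongs to the complex will be that the two end up in one tube. Purification also collects things that merely travel alongside, and a bulk measurement credits them all to the target. People who harvest cell-released vesicles from infected cultures meet this when virus particles sediment too, and viral RNA gets listed as vesicle cargo.

Your fellow traveller is loosely bound carotenoid, which can remain in unequal amounts even after two gradients. A surplus in the wild type makes the mutant seem to have lost pigment at 350–520 nm, and a surplus in the mutant suggests a gain.

So find out which features survive more purification. Scan an aliquot of each band, and dilute the rest twofold in sucrose-free buffer containing 0.05% dodecyl maltoside. Run both together on fresh 10–30% sucrose gradients at 240,000 × g for 12 hours, then scan the trimers again. Scale by area over 550–750 nm and overlay the earlier and later mutant-minus-wild-type curves. Put on your list only features that keep their shape and size, and exceed the variation between wild-type preparations.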